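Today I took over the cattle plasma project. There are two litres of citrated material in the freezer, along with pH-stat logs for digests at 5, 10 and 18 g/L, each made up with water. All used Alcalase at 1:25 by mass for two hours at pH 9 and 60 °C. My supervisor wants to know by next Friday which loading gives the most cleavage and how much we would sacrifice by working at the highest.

My first thought was to score everything against 5 g/L. However, that run carries just as much dialysable material per unit of enzyme as the others, and could be about a third low. Agreement with 10 g/L would not clear it, because both could be suppressed.

So I will keep some plasma aside and put the remainder through cold dialysis in 14 kDa tubing, renewing the distilled water until it holds near 1 µS/cm. The concentration will change, so a fresh protein assay must determine my dilutions and doses. Then I will digest both stocks at 5 and 18 g/L.

Percent hydrolysis is 100 × base volume in mL × normality / (protein in grams × 0.992 × 8.3). If dialysis lifts the dilute run, my original reference was too low. If it also removes a decline with loading, I cannot blame that decline on protein.

Other plasma sources may behave differently, so I will confirm our gap by measuring free amino groups. Should we keep using raw plasma, its figures remain our working numbers.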